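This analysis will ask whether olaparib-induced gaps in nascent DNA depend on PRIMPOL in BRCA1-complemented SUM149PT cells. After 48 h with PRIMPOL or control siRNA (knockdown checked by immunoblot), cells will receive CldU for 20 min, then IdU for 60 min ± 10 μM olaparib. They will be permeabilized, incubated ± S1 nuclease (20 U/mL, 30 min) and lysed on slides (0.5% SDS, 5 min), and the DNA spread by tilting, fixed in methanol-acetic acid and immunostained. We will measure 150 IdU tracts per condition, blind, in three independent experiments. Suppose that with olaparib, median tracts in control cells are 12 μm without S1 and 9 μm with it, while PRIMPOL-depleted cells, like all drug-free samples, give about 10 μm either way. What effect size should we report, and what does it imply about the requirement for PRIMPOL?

Let's start with the arithmetic, comparing each sample with its own untreated half. With olaparib, S1 takes control tracts from 12 to 9 μm, a loss of 3 μm or 25%. After PRIMPOL depletion it removes nothing. Could the shorter starting tracts hide the effect? Hardly, since a 10 μm tract with a similar gap density would still shorten visibly.

Now let's draw what we actually measure. Each fork makes two labelled daughter duplexes, one by leading-strand and one by lagging-strand synthesis. Brief SDS lysis and tilting, without protease digestion, tend to leave those sisters together as one fibre. If S1 cuts both, the tract shortens. If it cuts only one, the intact sister can still display the full length.

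That matters here because PRIMPOL reprimes mainly on the leading strand, whereas PARP inhibition can also leave lagging-strand gaps by impairing Okazaki fragment maturation, which needs no PRIMPOL. In control cells, we could therefore have gaps in both sisters and see shortening. When we remove PRIMPOL, the leading daughter becomes continuous and masks its gapped partner. We would get 10 μm either way whether all the gaps had disappeared or plenty remained on one sister. The drug-free samples have the same blind spot.

So we report 3 μm, or 25%, S1-dependent shortening in olaparib-treated controls against about zero after depletion, a difference of about 25 percentage points, with its interval taken across the three experiments. PRIMPOL is required for the shortening detectable on spreads, and for the drug's 20% tract lengthening, but we cannot conclude that it is required for all olaparib-induced gaps. To settle that, we repeat the S1 comparison using DNA combing after thorough proteinase K digestion, which separates the sisters. Olaparib-dependent shortening that reappears in depleted cells would reveal gaps that spreading concealed.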